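Two enzymes anchored together on a yeast fat droplet can make less product than the better one anchored alone, even when each helps separately. From my reading, they probably crowd each other off the limited surface.

I've also been reading about a tagged splicing protein that barely gathers at DNA damage unless it is made in surplus or splicing is blocked. Most copies are probably occupied with their everyday work. In both cases, one use of a finite stock seems to come at the expense of another. Now to my own job.

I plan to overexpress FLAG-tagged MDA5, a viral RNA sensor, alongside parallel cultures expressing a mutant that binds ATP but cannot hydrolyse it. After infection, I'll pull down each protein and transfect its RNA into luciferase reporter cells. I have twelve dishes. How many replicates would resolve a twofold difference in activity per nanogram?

My twofold target assumes that a binder can take on extra cargo and keep all its original load. But when capacity is fixed, a plentiful occupant squeezes out a scarce one. The sensor is my droplet surface, and host and viral RNA both need room on it. If hydrolysis clears host RNA, the mutant could fill up with it, and I would spend my dishes replicating background.

That is probably what happens to the related sensor RIG-I. Its hydrolysis mutant recovers about threefold more RNA from infected cells, yet that RNA is essentially non-stimulatory. For MDA5 this is only a suspicion, so I'll run a pilot before choosing replicate numbers.

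I'll include irrelevant-protein and RNA-binding-mutant pulldowns, transfect 250 ng per well of a 24-well plate, and read the mutant against a wild-type dilution series. Relative activity per mass, multiplied by relative RNA yield per protein, should be near one if dilution is all that happens. I'll also measure viral RNA in inputs and pulldowns. If the mutant sits at background, I'll plan the replicates around an upper bound on its activity.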